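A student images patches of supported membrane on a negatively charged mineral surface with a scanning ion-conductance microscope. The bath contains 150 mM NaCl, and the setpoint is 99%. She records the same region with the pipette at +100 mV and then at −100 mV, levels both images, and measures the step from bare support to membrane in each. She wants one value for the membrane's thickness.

**1. The usual approach is to average the two steps. Why does it fail?**

Each step includes the difference in pipette standoff over the two materials. Standoff is greatest near zero surface charge and shrinks for either sign. Reversing polarity roughly mirrors this dependence, so a strongly charged surface still appears too low in the average, sometimes by nanometres.

**2. What does subtracting the steps reveal?**

It gives charge contrast almost linearly. At her settings, σ_membrane − σ_support ≈ 5.8 [h(−100) − h(+100)], with heights in nm and charge densities in mC/m².

**3. How should she find the thickness?**

She should measure between identically charged stacked layers, where standoffs cancel, or use atomic force microscopy at about 100 pN. Otherwise, she can simulate standoff d(σ, V) for her pipette with a Poisson–Nernst–Planck model, fit σ_support to bare-support approach curves at both biases, and add the contrast to obtain σ_membrane. Then t = h(V) − d(σ_membrane, V) + d(σ_support, V). This estimate needs checking against either direct measurement.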